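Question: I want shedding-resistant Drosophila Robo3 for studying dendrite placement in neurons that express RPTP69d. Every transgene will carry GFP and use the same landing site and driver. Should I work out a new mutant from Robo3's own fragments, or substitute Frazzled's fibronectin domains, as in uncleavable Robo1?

Best answer: Most people would worry about position effects, but your shared landing site covers those. I'd look at how much protein you're replacing. Large parts often serve several purposes, and the whole defect gets charged to the one you had in mind. Cancer cells with scarce, truncated DNMT1, a DNA-methylating enzyme, let drugs wake silent genes without removing methylation, probably because the enzyme also recruits other repressors poorly.

Your collateral loss would be RPTP69d, which boosts surface Robo3. Without that help, misplaced dendrites could falsely suggest a need for shedding.

Take the first route. In cultured cells, the Frazzled swap leaves Robo3 cleavage unchanged and abolishes detectable RPTP69d binding. There's no validated substitute, so locate the cut, perhaps by mass spectrometry, and make several small changes around it. Keep only those that resist cleavage, co-precipitate Slit and RPTP69d, and retain the surface boost.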